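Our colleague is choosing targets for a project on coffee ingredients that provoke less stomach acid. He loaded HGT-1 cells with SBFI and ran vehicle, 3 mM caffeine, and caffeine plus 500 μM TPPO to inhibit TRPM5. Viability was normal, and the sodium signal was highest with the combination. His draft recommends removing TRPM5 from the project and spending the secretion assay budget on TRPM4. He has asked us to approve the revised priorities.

The plate has no wells containing TPPO alone. In HGT-1 cells, 500 μM TPPO produces an SBFI rise comparable to caffeine's, with no warning from viability tests. The combination comes out at around twice the caffeine response even though TRPM5 silencing eliminates most of that response. His result therefore gives no reason to drop TRPM5, and it says nothing about TRPM4.

Changing drugs would leave the decision uncertain, since nicotine reduces resting sodium and 9-phenanthrol overlaps SBFI's spectrum and lingers after washing. The budget should wait for the following work.

1. Knock down TRPM4 and TRPM5 individually beside mock and non-targeting controls. Check transcripts by qPCR, where a reduction of about half is generally workable.
2. Treat every group with vehicle and with caffeine, using six wells each in four or more independent runs. Record 500 nm emission with 340/380 nm excitation at five-minute intervals.
3. Use the 30-minute ratios to obtain response = R(caffeine)/R(vehicle) − 1 and inhibition = 1 − response(knockdown)/response(control). Retain any channel whose loss reliably shrinks the response.
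4. Verify that histamine gives no rise and that sodium-free buffer abolishes caffeine's. Add elemental mass spectrometry if it is available.
5. Keep TPPO in the sodium assay only if titration finds a dose that leaves the baseline alone. Then run all four conditions and compare combination minus TPPO with caffeine minus vehicle. Its sodium-raising effect is established only at the high dose in this line.
6. Measure proton secretion in the silenced and control cells before ranking the targets. Expect a smaller effect, since losing half or more of the sodium response may cut secretion by only a tenth to a third. TRPM5 blockers can still reduce caffeine-evoked secretion, so their behavior with SBFI does not predict that outcome.

Both channels should remain candidates until these measurements are complete.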